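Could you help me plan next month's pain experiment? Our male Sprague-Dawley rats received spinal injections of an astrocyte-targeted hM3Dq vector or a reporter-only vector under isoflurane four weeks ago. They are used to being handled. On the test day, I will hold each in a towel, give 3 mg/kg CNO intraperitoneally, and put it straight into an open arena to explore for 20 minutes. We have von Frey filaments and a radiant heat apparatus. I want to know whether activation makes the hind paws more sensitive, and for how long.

Your rats will be walking around the arena as the CNO takes effect. That matters because touch and movement during the first minutes of astrocyte Gq activation appear to steer nociceptive synapses toward strengthening. When rats are kept anesthetized through that period, the synapses tend to weaken and later hypersensitivity can be lost. Your isoflurane was given four weeks ago, so the usual controlled time course is right.

1. Habituate the rats to the towel, arena and testing enclosures over several days.
2. Measure baseline mechanical thresholds and heat latencies on two separate days, and average each measure within each rat.
3. Choose group sizes from pilot variability and the smallest change you care about. Mix the vector groups across testing order, and blind the tester.
4. Give CNO to both groups as planned, so that the reporter-only rats account for effects of the drug itself. Keep handling uniform and record activity in the arena.
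5. Test at about 1.5, 4.5, 24 and 48 hours, using the same order of assays each time.
6. Subtract each rat's baseline from each reading. At each time, calculate the effect as the mean hM3Dq change minus the mean reporter-only change. Obtain confidence intervals from a model that accounts for repeated measurements on each rat.
7. Confirm afterward that the receptor is expressed in dorsal horn astrocytes of the segments serving the hind paws.

A negative mechanical effect indicates hypersensitivity. Expect it to appear within hours and resolve by about two days, while heat responses may well stay unchanged. The evidence for that pattern is limited, so let your own time course settle the duration.

If mechanical thresholds do not move, check expression, drug delivery and the width of your intervals, as with any negative result. You do not need an anesthetized comparison group to answer your question.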